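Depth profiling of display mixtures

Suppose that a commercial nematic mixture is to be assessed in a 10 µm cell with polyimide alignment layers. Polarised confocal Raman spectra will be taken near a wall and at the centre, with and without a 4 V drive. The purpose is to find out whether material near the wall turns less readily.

A Raman intensity reflects collection efficiency as well as molecular orientation. In 6 µm 5CB cells with rubbed PMMA, switching changes collection, creating depth differences that largely vanish on normalising to the 625 cm⁻¹ band. This is not established for other mixtures or polyimide, so treat normalisation as the starting point. Identify the mixture's own polarisation-insensitive band N, and measure N_off/N_on at both depths to see whether the optical factor differs. For the orientation-sensitive band S, calculate (S_off/N_off)/(S_on/N_on). Infer different reorientation only from a gap between resolved depths that exceeds the noise.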